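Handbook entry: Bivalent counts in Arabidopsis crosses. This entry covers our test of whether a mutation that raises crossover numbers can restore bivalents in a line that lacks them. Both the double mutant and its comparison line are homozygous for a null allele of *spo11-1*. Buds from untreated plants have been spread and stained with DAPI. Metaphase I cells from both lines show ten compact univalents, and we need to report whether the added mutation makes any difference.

Smooth univalents can mislead when a mutant makes meiotic double-strand breaks and may fail to repair them. The pieces can stay together until sisters part at anaphase II, probably through cohesion. These plants lack SPO11-1, so they make essentially no programmed breaks that could be concealed. Score metaphase I as usual.

1. Confirm each plant's genotype, because a *spo11-1* heterozygote forms bivalents and would mimic rescue.
2. Code the slides, so that expectations cannot influence the counts.
3. Choose well-spread metaphase I cells from several plants per line, since overlapping univalents can resemble a bivalent.
4. Count bivalents and univalents. Twice the bivalent count plus the univalent count should equal ten, which confirms that the cell is complete.
5. Calculate mean bivalents per cell for each plant. Compare lines using plants as replicates, because cells from one plant are not independent.

If both lines stay near zero, report that the added mutation does not restore bivalents. This conclusion needs no additional scoring of the second division.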